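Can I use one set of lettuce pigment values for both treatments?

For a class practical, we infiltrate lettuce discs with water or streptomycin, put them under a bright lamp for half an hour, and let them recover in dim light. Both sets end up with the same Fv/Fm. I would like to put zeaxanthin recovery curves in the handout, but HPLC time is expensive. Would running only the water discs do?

Run both sets. Streptomycin can leave zeaxanthin lingering while Fv/Fm looks just like the control. Having a nuclear gene does not shield the epoxidase from indirect effects, possibly triggered by stalled photosystem II repair.

Freeze discs before the lamp, straight afterwards and at intervals up to four hours. From zeaxanthin, antheraxanthin and violaxanthin, work out 100 × (Z + 0.5A)/(V + A + Z). Look for equal peaks and a lagging treated decline, with enough replicates to see roughly ten points. Support comes from few species, so let your own curves settle it for lettuce.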